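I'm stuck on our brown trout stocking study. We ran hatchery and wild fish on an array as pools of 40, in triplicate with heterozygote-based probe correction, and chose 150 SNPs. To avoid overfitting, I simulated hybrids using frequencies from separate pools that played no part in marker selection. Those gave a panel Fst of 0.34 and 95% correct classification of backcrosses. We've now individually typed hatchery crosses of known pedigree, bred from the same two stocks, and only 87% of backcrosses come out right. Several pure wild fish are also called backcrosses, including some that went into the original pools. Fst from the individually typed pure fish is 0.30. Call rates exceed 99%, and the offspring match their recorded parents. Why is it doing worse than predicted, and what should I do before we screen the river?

My best bet is that the pools made your stocks look more distinct than they are. Separate pools guard against overfitting, but they share any array bias and hide both individual ancestry and linkage. The Fst drop alone may explain only part of the gap, so check all three.

- Pools can inflate Fst despite replicates and probe correction. Measurement error adds apparent divergence, and rare shared alleles may read as absent, making pure carriers look hybrid. Compare Fst from pools and individual genotypes of the same fish, and check the true frequencies of alleles scored as absent. A high correlation can hide this bias. Switch to individual baselines of about 50 fish per stock.
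- Some wild fish may carry hatchery ancestry, particularly if their source was ever stocked. Run the suspects individually on the full array with reference fish. Long hatchery tracts would confirm it, and those fish should leave your baseline. Check the wild parents of your crosses too, since correct parentage doesn't establish purity.
- Linked SNPs make real backcrosses vary more than independently simulated loci predict. Map the 150, thin clusters and simulate with recombination.

Start by resimulating from individual frequencies, then add linkage, then use the actual parents, watching which step brings you towards 87%.

If you must simulate from pools, replace 0 and 1 with 0.025 and 0.975 as starting values. For each frequency f in each stock, keep the first draw from Beta(200f, 200(1 − f)) that lies closer to the other stock. Lower the 200 if Fst falls by less than your measured inflation. This is only a conservative heuristic, so check it against your crosses.

Before screening, choose a posterior threshold, starting around 0.9, and measure errors on pedigree fish kept out of the tuning. If accuracy remains inadequate, add well-spaced SNPs or report hatchery ancestry with intervals instead of hybrid classes.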